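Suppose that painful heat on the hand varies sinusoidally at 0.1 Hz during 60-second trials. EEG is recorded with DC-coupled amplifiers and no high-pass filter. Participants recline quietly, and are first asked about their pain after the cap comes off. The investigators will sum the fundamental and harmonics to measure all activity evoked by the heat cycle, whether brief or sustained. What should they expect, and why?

Model answer: Such a slow signal might ordinarily be lost to filtering, but this recording has no high-pass filter to remove it.

Several peaks are being combined and attributed to one cause. That produces an overestimate if an unwanted process contributes at the same frequencies. In slow EEG experiments, continuous rating can do so: the judging and moving recur with every cycle and add harmonics, which are then mistaken for sensory activity.

This requires a task performed during the recording. Here nobody is asked for a judgement until the cap is off, so every trial is already free of rating. Brief responses to the heat may contribute, but they belong to the quantity requested.

The investigators should expect a clear group-level peak at 0.1 Hz, possibly with harmonics if the response is not sinusoidal. They can transform whole cycles, correct each peak for its local background, and sum as planned.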